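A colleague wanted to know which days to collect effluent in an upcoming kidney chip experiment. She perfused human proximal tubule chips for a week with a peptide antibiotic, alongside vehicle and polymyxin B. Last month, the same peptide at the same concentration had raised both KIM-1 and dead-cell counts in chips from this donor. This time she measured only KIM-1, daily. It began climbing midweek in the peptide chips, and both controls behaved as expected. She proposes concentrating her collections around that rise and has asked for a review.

Go ahead with the proposed schedule. Compare the peptide with vehicle on each day, treating chips as the replicates, and choose collections that bracket the rise. Keep a predose sample, and hold flow rate and collection length constant so that concentrations remain comparable.

Relying on KIM-1 alone causes trouble when a flat result is used to clear a compound that has never been shown to raise it. Cells must express and shed the protein, and some injuries produce no increase, even at ten times a concentration that kills cells. Polymyxin B can work perfectly well in the same run, so it cannot validate that negative. A claim of no injury would need live/dead counts in the chips and confirmation of delivered exposure.

Here, however, the peptide has already raised KIM-1 along with cell death, at this concentration and in this donor's cells. She is timing an established response, which is a good use of the marker. Further staining or mass spectrometry is unnecessary for choosing collection days.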